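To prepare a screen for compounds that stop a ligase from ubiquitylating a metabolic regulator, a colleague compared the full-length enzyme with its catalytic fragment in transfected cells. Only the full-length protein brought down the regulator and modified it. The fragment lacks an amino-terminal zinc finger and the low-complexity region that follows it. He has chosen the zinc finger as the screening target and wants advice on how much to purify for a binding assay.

Purification should wait for one more construct. The screen assumes that the ligase needs its zinc finger, but the fragment removed two things at once. If the low-complexity region supports recruitment, excellent finger binders could leave ubiquitylation untouched.

Remove only the finger, ending the cut at its annotated boundary and retaining every residue of the low-complexity region. Mutating the zinc-binding cysteines is a poor substitute, as a collapsed finger left attached can hinder an otherwise capable enzyme.

Express this deletion at levels matching wild type, with vector and catalytically inactive controls to reveal endogenous activity. Score regulator binding by co-immunoprecipitation, and score modification by blotting a tagged-ubiquitin pulldown for the regulator.

Should both survive, the finger is unnecessary in this assay and the target needs reconsidering. That holds even if the isolated finger binds the regulator, since a sufficient contact can be redundant. Should either disappear, test a second boundary and confirm that the enzyme still ubiquitylates itself. Whichever way these overexpression blots point, check at native levels before buying a library.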